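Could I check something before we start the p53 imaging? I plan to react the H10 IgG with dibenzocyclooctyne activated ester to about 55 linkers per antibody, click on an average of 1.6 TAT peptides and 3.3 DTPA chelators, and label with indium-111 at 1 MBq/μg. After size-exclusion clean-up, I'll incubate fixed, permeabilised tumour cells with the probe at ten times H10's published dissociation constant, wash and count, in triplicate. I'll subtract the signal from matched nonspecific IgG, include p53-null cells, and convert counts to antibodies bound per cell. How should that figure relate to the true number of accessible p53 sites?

If this count came out wrong with every control looking fine, I would look first at the 55 linkers. An IgG has roughly 80 to 90 lysines, so you would be acylating well over half, probably including any exposed ones in or near the binding sites. The modest TAT and DTPA numbers disguise this, because about 50 bulky, hydrophobic cyclooctynes remain unused, each in place of a positive charge. A few linkers are usually tolerated, but this loading is likely to weaken binding and inactivate some of the antibody.

Your controls cannot see that loss. Nonspecific IgG and p53-null cells measure background, and a damaged probe can still give a reproducible, p53-dependent signal above it. Size exclusion removes free label and perhaps aggregates, but keeps inactive monomer.

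The loss needn't be extreme to matter. Ten times the dissociation constant gives about 91% occupancy, but the published constant describes unmodified H10. A twofold weakening would still give 83%, whereas tenfold gives 50% and thirtyfold gives 25%, before any extra dissociation during washing. With this much modification, a loss of tenfold or more is quite plausible, although its size needs measuring. Separately, one IgG can bridge two epitopes on tetrameric p53, which could lower the count by up to a further factor of two.

I would therefore expect your figure to underestimate accessible p53 sites, probably substantially. Before imaging, reduce the activated ester to give roughly five to eight linkers per antibody, and compare the finished conjugate with native H10 in a competition assay. Measure the immunoreactive fraction with excess antigen, then run a saturation curve on the fixed cells. Use its fitted plateau as the antibody binding capacity per cell, allowing one to two sites per antibody.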